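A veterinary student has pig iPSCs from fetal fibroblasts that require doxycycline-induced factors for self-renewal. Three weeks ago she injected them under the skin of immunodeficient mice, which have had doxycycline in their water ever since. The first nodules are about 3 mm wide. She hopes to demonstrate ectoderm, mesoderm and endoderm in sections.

**1. Should she now stop the drug and allow a month for differentiation?**

No. Established grafts may still need the transgenes, and regression could leave too little to score.

**2. What should trigger the change?**

Size should. She should continue induction until a nodule approaches 10 mm, roughly seven weeks after injection, respecting humane endpoints.

**3. When should she collect it?**

She should collect after seven drug-free days, when all three lineages can already be stained. This interval is only lightly tested, so she should measure daily and collect immediately at half the peak diameter or 5 mm.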